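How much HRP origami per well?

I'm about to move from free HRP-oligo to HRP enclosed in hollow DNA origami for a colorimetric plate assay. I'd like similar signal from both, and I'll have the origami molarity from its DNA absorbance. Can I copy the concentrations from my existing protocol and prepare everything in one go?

Run a pilot plate first. Equal molarity can give you a fraction of the signal or many times more, depending on both loading and enzyme speed. Different labs get different answers.

Using your own substrate and matched buffer, titrate purified, loaded origami from 0.1 to 40 times your conjugate concentration. For reference, mix conjugate with origami lacking capture strands. Take blank-corrected initial slopes where they scale with concentration, and divide the origami's rate per mole by the conjugate's. Your protocol's concentration divided by that ratio is what to prepare.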